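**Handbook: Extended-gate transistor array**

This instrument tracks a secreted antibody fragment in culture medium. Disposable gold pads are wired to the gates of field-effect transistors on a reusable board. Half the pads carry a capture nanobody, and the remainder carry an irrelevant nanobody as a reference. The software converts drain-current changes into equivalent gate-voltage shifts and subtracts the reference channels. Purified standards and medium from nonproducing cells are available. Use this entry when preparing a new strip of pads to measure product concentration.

The customary preparation is to block with bovine serum albumin (BSA), store in buffer and accept the strip once blanks settle, but this never tests how a reference responds to sample protein. Its potential can rise after contact with proteins that leave no retained mass. The transistor reports that rise faithfully, and the software then overstates a negative binding shift or understates a positive one.

1. Attach the nanobodies in buffer with 0.1% BSA, then clear unbound protein with the same buffer followed by 1× PBS.
2. **Soak all pads, capture and reference alike, in 10 nM lysozyme in 1× PBS overnight at 4 °C.** This matters most, because it can suppress the nonspecific shift without sacrificing capture.
3. Rinse off the soak with 1× PBS. Equilibrate for 15 minutes at room temperature in blank sample buffer to mimic sample handling.
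4. Rinse with 0.001× PBS and measure the baseline in it, since low salt makes surface charge easier to detect.
5. Allow each sample 15 minutes at physiological ionic strength for binding. Repeat the same rinse and reading so that salt differences do not become signal.
6. Run all standards and the nonproducer medium over spare soaked and unsoaked references. Soaked pads should vary no more than blanks. If unsoaked pads also pass, future strips of this type need no soak.
7. Inspect unsubtracted channels to confirm that capture pads still respond and supply the concentration trend. Expose them to unrelated proteins too, as their background can run opposite to the reference's.
8. Count a detection only beyond three standard deviations from the protein-exposed reference mean, in the direction of binding, because buffer alone can understate background.

Treat this as a starting recipe, since it rests on one surface chemistry, has no established mechanism and may not silence every complex sample. Cationic lysozyme may associate with acidic products. If so, find another dilute protein blocker that passes steps 6 and 7.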